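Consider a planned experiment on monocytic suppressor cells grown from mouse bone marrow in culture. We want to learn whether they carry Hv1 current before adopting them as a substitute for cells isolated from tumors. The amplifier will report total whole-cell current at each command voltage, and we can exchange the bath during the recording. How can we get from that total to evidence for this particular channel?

Total current is I = leak + G(V − E), where G is the open conductance and E its reversal potential. Tails vanish near E, whereas strong depolarization enlarges both factors. Monocytic cells from Lewis lung tumors have small currents, apparently insufficient for reliable tails. Cultured cells may differ, so check theirs first.

If tails fail, ramp from −60 to +150 mV. Below −30 mV, G is negligible, so fit each sweep's line there, subtract it throughout and read near +145 mV. Identify Hv1 by acid-shifted activation plus 200 µM ClGBI block, reporting selectivity as unmeasured.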